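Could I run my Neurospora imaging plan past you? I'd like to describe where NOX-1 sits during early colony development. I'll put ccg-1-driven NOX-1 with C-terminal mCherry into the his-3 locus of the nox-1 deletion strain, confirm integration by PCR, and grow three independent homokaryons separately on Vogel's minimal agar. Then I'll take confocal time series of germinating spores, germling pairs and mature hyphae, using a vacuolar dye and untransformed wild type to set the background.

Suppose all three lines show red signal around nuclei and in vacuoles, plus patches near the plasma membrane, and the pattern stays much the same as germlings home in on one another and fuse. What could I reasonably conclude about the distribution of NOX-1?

If this description proved wrong despite correct integration and three agreeing lines, the cause would have to be something they all share. The first candidate is the tag, since mCherry could disturb folding or partner binding at the C-terminal NADPH-binding region, and neither PCR nor background controls would notice. However, Neurospora germlings lacking nox-1 fail to home and fuse. The tagged protein is the only NOX-1 in these homokaryons, so the observed homing and fusion are themselves evidence that it works. A partial defect remains possible, but an inactive fusion protein is very unlikely.

Rescue does not show that every red molecule is intact, though. mCherry tolerates acid and proteolysis, and can persist in vacuoles after its partner has been degraded. The dye confirms the compartment without identifying what is fluorescing there. This could readily account for much of the vacuolar signal, but it would not explain perinuclear rings or cortical patches, because free mCherry in the cytoplasm is diffuse.

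The remaining shared feature is the ccg-1 promoter, which sets an expression level and timing different from the native ones. Excess protein could exaggerate the endoplasmic reticulum pool or conceal a small fraction that moves during homing. It is less likely to have created the whole pattern, since the endoplasmic reticulum is a plausible residence for a fungal NADPH oxidase. This mainly limits claims about proportions.

The reasonable conclusion is that functional NOX-1–mCherry, expressed from ccg-1, occupies perinuclear membranes consistent with endoplasmic reticulum and patches near the plasma membrane, with no obvious redistribution during homing and fusion. The label also reaches vacuoles, probably at least partly through turnover. The plan supports that description, and the restored fusion should be reported alongside it. The images do not establish which pool produces superoxide, or whether the patches lie in the plasma membrane or just beneath it.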